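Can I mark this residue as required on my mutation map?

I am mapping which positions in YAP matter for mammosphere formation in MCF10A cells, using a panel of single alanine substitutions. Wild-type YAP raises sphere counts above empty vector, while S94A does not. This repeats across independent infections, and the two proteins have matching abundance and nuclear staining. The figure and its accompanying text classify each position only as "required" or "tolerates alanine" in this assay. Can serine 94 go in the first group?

Best answer: Yes. Trouble with S94A begins when someone takes its failure to mean that TEAD is required. The substitution also weakens association with serum response factor (SRF), so naming TEAD as the responsible partner would call for depleting TEAD in cells expressing wild-type YAP.

Your map assigns no partner. It says that changing this position removes the activity, which holds whichever interaction is lost. You have checked abundance and localization, and the result repeats, so the ordinary mutant comparison supports your label. Mark serine 94 as required in this assay.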